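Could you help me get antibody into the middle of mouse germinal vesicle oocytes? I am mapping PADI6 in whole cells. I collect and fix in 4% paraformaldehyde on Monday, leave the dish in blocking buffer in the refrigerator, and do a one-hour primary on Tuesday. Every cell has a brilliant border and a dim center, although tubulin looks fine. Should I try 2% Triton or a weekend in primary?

The detail that matters is the night between fixation and staining. After ordinary paraformaldehyde fixation, that wait alone can give PADI6 a false cortical ring, even with a short primary. Incompletely fixed protein probably redistributes, though the mechanism is unproven. A weekend would add more time, and the ring persists from 0.1% to 5% Triton. Tubulin is much less affected, so it cannot vouch for PADI6.

Move everything to Monday.

1. Put freshly collected oocytes in 4% paraformaldehyde for 30 minutes, then wash.
2. Permeabilize for 30 minutes with 0.5% Triton X-100.
3. Pass them through three five-minute changes of PBS containing 1% BSA and 0.5% normal serum.
4. Start the primary immediately and allow one hour at room temperature. Removing the delay here is the essential change.
5. Wash, incubate in secondary for one hour at room temperature, wash, and mount.

If you need two days, refrigerate the cells in buffer after the primary, when the pattern will keep overnight. Should a long primary ever be unavoidable, fix with 10% neutral buffered formalin, but expect only partial recovery of the center.

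To assess the staining, image the equator without saturating any pixels and draw intensity profiles across each cell. Divide the cortical mean by the interior mean, leaving out the germinal vesicle. You should get roughly one. If a border remains, look for it in cryosections or paraffin sections, where antibody reaches the center directly, before calling it real.

Not every lab sees this effect, and its size is poorly established. Test it by splitting one collection between the new schedule and your old one, keeping the microscope settings identical. A higher ratio in the cells that waited identifies the delay as the cause. Treat the hour as a workable starting point, since it has not been shown to be optimal.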